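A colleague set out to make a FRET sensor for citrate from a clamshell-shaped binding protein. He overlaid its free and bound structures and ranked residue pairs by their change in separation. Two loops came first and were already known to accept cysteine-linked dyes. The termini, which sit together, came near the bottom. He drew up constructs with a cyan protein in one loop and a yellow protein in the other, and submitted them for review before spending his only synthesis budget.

The order should be changed to terminal fusions. His ranking considers only distance, but transfer also depends on angle. In E = 1/[1 + (r/R0)^6], r is separation and R0^6 scales with the orientation factor κ², which spans 0 to 4. Adjacent termini can therefore make a good sensor, probably by turning the fluorophores during closure. The dye results offer little reassurance, because inserting two folded proteins may prevent the clamshell from folding or shutting.

He should order donor–linker–intact protein–linker–acceptor with exchangeable cassettes, and test every combination of native and circularly permuted fluorophores. He should collect full spectra at low and high citrate and retain clones with reproducible, opposite changes in the two peaks, whichever peak rises. Next he should vary each linker over three, five and seven residues, confirm reversible FRET by donor lifetime, and calibrate with citrate and competitors under the intended conditions.

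Direct comparisons of these layouts are scarce, so his own screen must decide. The loop designs are worth keeping in case it finds nothing.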